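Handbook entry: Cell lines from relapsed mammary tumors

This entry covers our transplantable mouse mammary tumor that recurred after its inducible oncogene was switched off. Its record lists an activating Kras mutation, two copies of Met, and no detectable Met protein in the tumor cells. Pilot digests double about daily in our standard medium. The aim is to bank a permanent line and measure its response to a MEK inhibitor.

Use standard medium and an ordinary drug-versus-vehicle assay. Relapses driven by Met amplification need more care, because they can depend on hepatocyte growth factor (HGF) despite serum, EGF and insulin. Deprived of it, they may hardly divide and so look unresponsive to drugs. This tumor has neither the amplification nor detectable receptor, and it grows readily, so no HGF arms are needed.

1. Freeze a piece of tumor before digestion. It provides the reference for checking what grows out.

2. Plate the digest in DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Omit the inducer, since the tumor relapsed without it.

3. Passage before confluence and bank early vials. This limits drift and gives you a stock to return to.

4. Confirm the Kras mutation in an early passage against the frozen tissue. Fibroblasts can take over a primary culture.

5. Seed replicate wells sparsely enough for three days of growth, and count a set when dosing begins. The starting count lets you distinguish arrest from cell loss.

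6. Apply a dilution series of the MEK inhibitor alongside vehicle. Keep the solvent concentration equal so that differences reflect the drug.

7. Count after three days and calculate doublings as log2(final count/starting count). Verify that vehicle wells multiplied, then read the dose response as usual.

8. Blot for phospho-ERK shortly after dosing parallel wells. A fall shows that the compound inhibited the pathway.

Revisit the medium if a future tumor proves Met-amplified. Evidence for an HGF requirement is limited and varies among laboratories, so check such a tumor by plating it with and without the ligand.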